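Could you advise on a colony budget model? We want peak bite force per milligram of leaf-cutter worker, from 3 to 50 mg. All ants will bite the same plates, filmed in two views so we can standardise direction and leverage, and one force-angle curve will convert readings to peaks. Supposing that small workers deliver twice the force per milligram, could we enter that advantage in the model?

**Reply.** Most people would worry that ants touch the plates at different points along the jaw, but your leverage correction covers that. My concern is that one fixed shape describes unlike subjects. Whatever such a shape misses gets credited to something else being estimated. In magnetic resonance analysis of fats, allowing one signal shape per crystal form reports a form that is absent, probably because its term collects the others' misfit.

Your misfit would be booked as a size advantage. Small workers gape wider, so a curve that falls at wide angles raises their values most. If their best angle is wider than that of large workers, as evidence from one species suggests, twofold is an overstatement.

Don't enter it yet. The angle of peak force can itself depend on size, so large workers may be the ones needing more correction. Vary plate spacing within each size class, aiming for eight or more ants per class. Fit each class's optimum with a curve built from its anatomy, divide each reading by the fraction of peak expected at that size and angle, and then recalculate force per milligram.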